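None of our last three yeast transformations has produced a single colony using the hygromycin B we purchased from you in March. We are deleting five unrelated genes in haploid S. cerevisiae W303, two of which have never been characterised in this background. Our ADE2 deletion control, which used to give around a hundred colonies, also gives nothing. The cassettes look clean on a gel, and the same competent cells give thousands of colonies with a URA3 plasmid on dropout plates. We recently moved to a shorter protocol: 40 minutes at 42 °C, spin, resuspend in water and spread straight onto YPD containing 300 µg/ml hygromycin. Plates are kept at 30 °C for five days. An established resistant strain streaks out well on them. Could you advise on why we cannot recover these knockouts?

The likeliest cause is that your shorter protocol has no recovery step. Cells need time to make the resistance protein before meeting hygromycin, which blocks translation. URA3 selection needs no such outgrowth, and the failed ADE2 control points to the procedure rather than your five genes.

After heat shock, pellet gently, remove the transformation mix and resuspend in 1 ml YPD. Shake at 30 °C for three to four hours, then plate everything. Alternatively, plate on plain YPD overnight and replica plate onto hygromycin. Your 300 µg/ml is standard, and growth of the resistant strain suggests the plates are fine.

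To confirm, split one ADE2 transformation, plating half immediately and half after recovery. Expect colonies in two to four days. Standard W303 is already ade2-1, so verify by junction PCR unless yours is ADE2+ and can be scored by colour.

If both halves stay blank, transform an intact yeast plasmid carrying hygromycin resistance, with recovery. Colonies would point to the cassettes or their integration, so check the template really carries hph, use at least 1 µg of product, and lengthen the homology arms if needed. If the plasmid also fails, test 100 to 300 µg/ml, use the lowest dose that stops untransformed cells, and send us the lot number.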